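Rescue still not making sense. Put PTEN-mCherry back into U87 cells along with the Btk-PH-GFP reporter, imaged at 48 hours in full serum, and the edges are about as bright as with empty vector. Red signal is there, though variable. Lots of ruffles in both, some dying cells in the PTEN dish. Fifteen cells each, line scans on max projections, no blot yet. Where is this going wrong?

I'd suspect the measurement first: ruffles look bright in max projections even without PIP3 enrichment.

1. Reanalyze single slices as membrane/cytosol ratios away from ruffles, plotted against mCherry intensity. Next time, normalize to a far-red membrane marker.
2. You may be losing the best expressers by 48 hours. Image at 16 to 24 hours with less DNA, or go inducible, using PTEN-C124S as the control.
3. Full serum may mask partial rescue. Starve for four hours, then compare before and after stimulation.
4. The fusion may be cleaved or inactive. Blot for PTEN and pAkt, or stain for pAkt if few cells are transfected. Try untagged PTEN if needed.

First, give control cells 1 µM GDC-0941 for 15 to 30 minutes. If the edges stay bright, your readout isn't reporting PIP3. If even the ratios stay high, repeat with less reporter, since a strongly expressed PH probe might bind other lipids when PIP3 is scarce, though that's uncertain for Btk.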